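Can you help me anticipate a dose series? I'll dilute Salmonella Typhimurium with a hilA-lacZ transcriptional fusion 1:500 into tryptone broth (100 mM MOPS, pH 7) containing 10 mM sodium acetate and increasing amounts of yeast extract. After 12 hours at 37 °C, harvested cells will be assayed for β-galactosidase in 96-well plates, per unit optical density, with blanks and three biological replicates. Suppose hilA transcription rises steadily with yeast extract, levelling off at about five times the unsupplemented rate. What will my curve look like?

Let's ask whether anything we add could change the signal without changing transcription. Yeast extract is coloured, but harvesting removes most of it and the blanks cover the remainder. It supplies no meaningful β-galactosidase activity, and Typhimurium has no native lacZ. Acetate is constant across the series, while 100 mM MOPS limits pH shifts that could alter its uptake. Neither should appreciably affect the enzyme in assay buffer. A reporter artefact would need to be severalfold and track the dose to explain this response, and we have no good candidate.

Yeast extract also feeds the cells. Dividing by optical density handles the extra biomass, provided we read within the linear range. Because β-galactosidase is stable, we measure accumulated production diluted by growth, so altered growth could shift the exact ratio. After a 1:500 dilution and 12 hours, though, all cultures should be at or near stationary phase with negligible inherited enzyme, so we expect only modest distortion.

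We should therefore see activity per unit optical density climb steadily from the acetate-only baseline and flatten at roughly five times that value, at about the dose where transcription levels off.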